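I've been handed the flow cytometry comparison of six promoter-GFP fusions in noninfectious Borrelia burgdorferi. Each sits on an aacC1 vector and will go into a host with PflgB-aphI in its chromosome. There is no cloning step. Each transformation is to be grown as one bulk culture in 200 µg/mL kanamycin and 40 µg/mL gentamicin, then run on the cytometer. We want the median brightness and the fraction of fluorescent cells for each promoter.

The host's PflgB-aphI cassette is what catches my eye. Although it is there for kanamycin, it can lift the gentamicin minimum inhibitory concentration (MIC) from roughly 20 to 80 µg/mL. At 40, cells without a vector could dominate every pool, and I would misread those dark events as promoters being off.

I need at least 80 µg/mL gentamicin, with kanamycin unchanged. Before transforming, I'll put this host, an unmarked strain and an aacC1 strain through duplicate twofold gentamicin dilutions at 10,000 cells/mL. After four or more days at 34°C in 5% CO2, I'll look for motility, then read medium color several days later. The lowest dose that stays red with nothing swimming is the MIC.

I'll try double the host's MIC, provided that is well below the aacC1 strain's. That margin is unvalidated, and bulk cultures contain many more cells, so an equally dense no-DNA tube must stay free of growth throughout. Only then, and after PCR for each construct, will I book the cytometer.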